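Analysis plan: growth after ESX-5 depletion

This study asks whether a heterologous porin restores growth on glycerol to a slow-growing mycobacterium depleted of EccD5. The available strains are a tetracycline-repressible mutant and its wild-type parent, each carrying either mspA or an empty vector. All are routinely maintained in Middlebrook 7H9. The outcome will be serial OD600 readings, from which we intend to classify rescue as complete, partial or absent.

The primary comparison will use medium without added copper or zinc. At 7H9 concentrations, each can independently inhibit the porin-bearing mutant, so both standard and copper-free 7H9 could understate rescue.

1. Each litre will contain 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g each of monosodium glutamate and ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, and 0.5 mg each of biotin and CaCl₂, plus 0.5% glycerol and 0.01% tyloxapol. Iron, albumin enrichment and Tween will also be excluded.

2. Comparisons will stay within a medium, because this base lowers growth rate and yield. If growth is inadequate, we will first reinstate 40 mg/L ferric ammonium citrate, which is expected to be tolerated.

3. All four strains will be run repressed and unrepressed. Antibiotics will be matched, since copper chelation by kanamycin could conceal sensitivity.

4. Repressed cultures will receive 100 ng/mL anhydrotetracycline for three days beforehand. All cultures will be washed and started at OD600 0.01, with the drug renewed weekly in repressed arms.

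5. Separate arms will receive copper sulfate hydrate at 1 mg/L, zinc sulfate hydrate at 1 mg/L or ferric ammonium citrate at 40 mg/L. These are needed because the evidence covers only one M. tuberculosis strain on glycerol and sets no toxicity threshold.

6. Before scoring rescue, we will compare the unrepressed mutant with and without porin. A porin-associated lag will be treated as possible metal inhibition. Normal growth of wild type with porin will not override this, since that strain can be unaffected.

7. We will score complete rescue if the repressed porin strain grows like unrepressed controls, its repressed vector counterpart remains inhibited, and glycerol-free cultures do not grow. Immunoblots must show continued EccD5 depletion, and the lipid PDIM must be retained, since its loss raises permeability. Growth following a long lag will be flagged as possible adaptation or suppression.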